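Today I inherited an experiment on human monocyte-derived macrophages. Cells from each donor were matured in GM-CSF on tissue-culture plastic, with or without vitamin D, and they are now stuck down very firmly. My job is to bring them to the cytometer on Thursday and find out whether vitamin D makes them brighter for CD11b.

Brightness is my readout, so I must resist warming them in Accutase until they release. That lowers CD11b staining on mouse GM-CSF macrophages, probably through proteolysis, and my two conditions might lose unequal amounts. I will give Accutase ten minutes at room temperature, collect the loose cells into cold serum-containing medium, gently scrape the remainder, and pool them. Human cells need their own check, so parallel dishes get 15 minutes of EDTA on ice and scraping. If Accutase leaves live cells dimmer beyond replicate scatter, I will digest more briefly or use EDTA.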